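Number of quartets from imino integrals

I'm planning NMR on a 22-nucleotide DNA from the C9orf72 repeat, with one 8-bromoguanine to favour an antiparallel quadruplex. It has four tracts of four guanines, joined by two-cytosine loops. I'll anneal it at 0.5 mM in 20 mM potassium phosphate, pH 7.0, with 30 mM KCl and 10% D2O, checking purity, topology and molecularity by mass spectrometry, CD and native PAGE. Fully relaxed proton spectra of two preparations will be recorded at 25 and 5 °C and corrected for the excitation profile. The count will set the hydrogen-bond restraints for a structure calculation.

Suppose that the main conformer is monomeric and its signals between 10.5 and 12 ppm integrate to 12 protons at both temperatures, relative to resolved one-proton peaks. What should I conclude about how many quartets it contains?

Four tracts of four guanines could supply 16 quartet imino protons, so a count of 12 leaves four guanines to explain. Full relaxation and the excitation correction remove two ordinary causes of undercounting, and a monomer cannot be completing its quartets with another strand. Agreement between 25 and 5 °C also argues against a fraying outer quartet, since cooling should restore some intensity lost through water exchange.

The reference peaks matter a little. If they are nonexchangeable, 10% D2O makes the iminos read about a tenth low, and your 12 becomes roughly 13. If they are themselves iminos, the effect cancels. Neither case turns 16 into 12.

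The larger difficulty is that a hydrogen-bonded proton can still vanish if its surroundings fluctuate at a rate comparable to the resulting change in resonance frequency. What could fluctuate here? Your six loop cytosines are candidates, because they may pair across the end of the stack, and paired cytosines take up a proton much closer to neutrality than free ones do. A cap that keeps gaining and losing that proton could broaden the iminos of the whole adjacent quartet. That would leave twelve, possibly at both temperatures, since modest cooling need not reach slow exchange. All your spectra share one pH, so their agreement does not test this.

Treat three as a lower bound, then, with four still a serious possibility. Take one folded preparation from pH 7 down to about 4.5 in small steps, without annealing again, and count where the imino intensity is fullest. Provided the aromatic fingerprint shows no refolding, a rise towards sixteen would indicate a fourth quartet that was there all along. Set the restraints from NOE connections recorded at that pH.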